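Seeing sister astrocytes pressed together in a three-week-old mouse cortex, I would have assumed that they had just divided. In fact, division has almost ended by then. Sisters move apart more slowly as the tissue matures, and some probably remain neighbours for good.

My other reading concerned metabolites that mimic a drug. The active one can become scarcer in treated cells, possibly through export, so a search for increases discards it. A slow exit flatters one count, and a quick exit may depress the other.

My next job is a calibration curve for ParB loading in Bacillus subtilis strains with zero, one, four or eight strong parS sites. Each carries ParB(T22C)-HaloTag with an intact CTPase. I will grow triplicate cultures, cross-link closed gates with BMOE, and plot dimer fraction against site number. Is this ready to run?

My curve also treats the number in a state as the number that entered it, which fails when the stay is very short or very long. Closed ParB resembles the vanishing metabolite, with reopening in place of export. Hydrolysis probably outruns closure, so I would get a flat line near background and infer that extra sites add nothing. Blocking hydrolysis would give me the astrocyte problem, with closed clamps hanging around.

What I couldn't have deduced is how severe both errors are. Normal ParB(T22C) is barely cross-linked even with the full set of sites, apparently because much of the protein in partition complexes is open. E78Q gives plenty of dimer, but mostly regardless of parS. Neither can supply my calibration.

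I will keep normal hydrolysis and use anti-ParB ChIP-qPCR, with untagged protein where possible. I will measure recovery relative to input at each site, its flanks and a distant locus, against a strain lacking parS. For totals, I will integrate background-subtracted ChIP-seq signal across whole enriched regions.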